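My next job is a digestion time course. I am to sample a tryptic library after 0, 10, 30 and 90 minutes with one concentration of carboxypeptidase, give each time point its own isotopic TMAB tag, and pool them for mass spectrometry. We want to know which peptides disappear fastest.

A quick fit of every decline could assign rates to peptides that were never cut. In carboxypeptidase D dose series, TMAB-labeled peptides with Cys, Tyr or His vary between channels independently of dose. Here such variation could imitate decay, so I will rotate tags between replicates to check that losses follow time. Dropping these peptides is practical, though not proven better than fitting them all. I will drop them, unmodified forms included, fit the rest, and report the effect of those residues on rate as untested.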